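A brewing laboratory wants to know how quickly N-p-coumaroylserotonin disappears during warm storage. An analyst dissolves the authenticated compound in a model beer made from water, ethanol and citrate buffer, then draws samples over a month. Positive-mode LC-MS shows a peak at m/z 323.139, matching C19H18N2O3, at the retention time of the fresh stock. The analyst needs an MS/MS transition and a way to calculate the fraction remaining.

The transition follows from how the ion breaks. Cleavage of the protonated amide releases a neutral amine and leaves a charged acyl group, so the fragment mass equals the precursor mass minus the amine mass. Losing serotonin gives 323.139 − 176.095 = 147.044, the coumaroyl ion.

If one oxygen belonged to the amine instead, the same precursor would give 323.139 − 192.090 = 131.049, the cinnamoyl ion. This matters when an unknown is named by resemblance. In beer from Fusarium culmorum-infected malt, the feature at this mass can rise with serotonin and have a broadly similar spectrum, yet give cinnamoyl and escape a method tuned on coumaroylserotonin.

Here, however, the analyte is authenticated material dissolved in a defined mixture. There is no malt to contribute an unknown isomer, so tuning on the standard is correct.

Optimize 323.1 → 147.04 on fresh stock, prepare calibrants in the same model beer, and integrate at the standard's retention time. Divide each stored sample's concentration by the starting concentration to obtain the fraction remaining.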